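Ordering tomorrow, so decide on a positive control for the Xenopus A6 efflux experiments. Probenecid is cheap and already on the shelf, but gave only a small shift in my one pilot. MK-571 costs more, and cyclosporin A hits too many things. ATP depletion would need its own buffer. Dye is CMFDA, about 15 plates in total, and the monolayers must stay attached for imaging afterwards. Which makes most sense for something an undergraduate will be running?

Order MK-571. CMFDA forms a glutathione conjugate exported by MRP-type transporters, so it suits your dye, and a single addition is easy for an undergraduate.

Pilot 10, 25 and 50 µM with matched vehicle, choosing the lowest dose that gives clear retention with intact monolayers. Preincubate for 30 minutes, load with 1 µM CMFDA for 30 minutes, then chase for an hour. Keep inhibitor present throughout, using serum-free, amphibian-strength medium at about 26°C.

At 25 µM, 5 mg makes over 350 mL, ample for control wells on 15 plates. Give the student single-use aliquots.

If MK-571 lifts the cells, retry probenecid at 1 to 2.5 mM, checking the pH. If both give small shifts, confirm that untreated cells lose dye, and lengthen the chase if needed.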